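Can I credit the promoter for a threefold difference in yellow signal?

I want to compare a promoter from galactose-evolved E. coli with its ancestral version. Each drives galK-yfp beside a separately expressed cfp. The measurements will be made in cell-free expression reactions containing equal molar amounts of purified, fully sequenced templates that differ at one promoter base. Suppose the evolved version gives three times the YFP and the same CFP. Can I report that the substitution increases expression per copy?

Yes, that is the right reading.

High YFP with flat CFP is misleading when you use it to genotype cells coming out of selection. In E. coli evolved in 0.1% galactose, chromosomal galK gains copies in some clones while the neighboring CFP marker stays unchanged, even with a flanking IS1 deleted. The number of galK copies in such a clone is an unknown.

Your reactions contain equal amounts of purified templates that differ by a single base. You set the dosage when you pipette, and there are no reproducing cells in which an amplification could arise and spread. Whatever else the original evolved clone carried is absent from the tube.

Analyze it as you would any reporter comparison. Subtract the no-template blank from both channels, take readings at the same time while signal is still accumulating steadily, and calculate YFP/CFP for each replicate reaction. Divide the mean ratio for the evolved promoter by the mean for the ancestral one.

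With the readings you describe, report that the substitution raises expression per template threefold in your cell-free system.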